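A fission yeast spore that fails to inherit certain selfish genes is poisoned by them. During routine crosses, however, a related gene can pick up part of the selfish gene's sequence, probably by gene conversion, and become an antidote. In that stock, an active gene can be scored as inactive.

Biochemists meet the reverse error when they treat protein made in E. coli as free of phosphate. It can emerge phosphorylated, probably by the bacterium's kinases, and those sites are credited to an enzyme added later. In each case, a supposedly blank background is doing something of its own.

**Exercise**

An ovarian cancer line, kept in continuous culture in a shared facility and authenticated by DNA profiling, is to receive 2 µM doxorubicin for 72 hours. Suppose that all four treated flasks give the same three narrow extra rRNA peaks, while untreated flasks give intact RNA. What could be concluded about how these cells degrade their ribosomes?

**Solution**

All the evidence comes from one long-maintained stock, checked only for identity. Such stocks accumulate extra activities, which are easily mistaken for effects of the treatment. Here Mycoplasma could be shaping the fragments, much as the bacterial host supplies unexpected phosphate. There is one important difference. An untreated protein sample reveals its phosphate, but an infected, untreated culture can give flawless RNA.

Chemotherapy in clean cells typically produces diffuse fragments, and infection can replace that smear with a few discrete bands. Claiming site-specific cleavage would therefore risk assigning the cells a precision that depends on a contaminant. Nor do the peaks prove infection, since apoptosis and antiviral responses can also give discrete fragments.

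No mechanism can yet be inferred. Describe the peaks as possibly due to contamination, and test these same cultures for Mycoplasma by PCR. If they are positive, repeat the treatment in clean cells, or in cells that have been cured and retested. A change to diffuse fragments would implicate the infection. Only peaks that remain in clean cells justify studying specific cleavage, beginning with northern probes for both ends of 28S rRNA.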